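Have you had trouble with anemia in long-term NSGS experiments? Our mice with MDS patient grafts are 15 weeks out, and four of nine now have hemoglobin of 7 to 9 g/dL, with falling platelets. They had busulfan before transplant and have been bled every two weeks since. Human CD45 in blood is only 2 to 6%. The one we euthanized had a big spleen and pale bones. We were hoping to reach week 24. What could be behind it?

My best bet is the macrophage activation syndrome (HLH) well described in engrafted NSGS mice. Blood chimerism can badly underestimate tissue macrophages. Next come marrow replacement by MDS and T cell graft-versus-host disease. Busulfan is unlikely this late, and small fortnightly bleeds wouldn't explain the platelets.

Check marrow, spleen and liver from the euthanized mouse for hemophagocytosis and human CD68, CD34 and CD3. High reticulocytes in the others would favor red cell consumption, while low counts with heavily human marrow suggest replacement.

I doubt the affected four will reach week 24. Minimize bleeding, check them daily, agree endpoints with your vet today, and harvest before they decline further. Tocilizumab may slow HLH but confounds the experiment. Next time, deplete T cells and finish by 12 to 14 weeks, or use NSG.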